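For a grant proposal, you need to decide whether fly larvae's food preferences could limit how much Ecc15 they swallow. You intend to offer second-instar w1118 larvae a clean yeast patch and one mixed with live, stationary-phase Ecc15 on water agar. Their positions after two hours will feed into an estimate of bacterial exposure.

**1. What would a hurried estimate get wrong?** It could assume larvae never avoid Ecc15 and so overstate exposure. They stay on this mixture on plain agar but rapidly leave it on LB or apple agar.

**2. Why would the surface matter?** The likeliest explanation, still unproven, is that its nutrients let the bacteria produce something aversive.

**3. What should you do?** Before trusting an apparent lack of preference, compare leaving from contaminated and clean yeast on LB and water agar for 2.5 hours. Collect the two-hour choice counts on LB or apple agar.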